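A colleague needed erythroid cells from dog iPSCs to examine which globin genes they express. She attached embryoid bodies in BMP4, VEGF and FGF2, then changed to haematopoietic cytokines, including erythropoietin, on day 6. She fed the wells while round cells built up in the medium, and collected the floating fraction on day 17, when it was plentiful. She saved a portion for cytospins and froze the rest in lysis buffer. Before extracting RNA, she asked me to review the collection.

Her collection suits her purpose, and she should proceed.

Waiting for plentiful floating cells causes trouble in this system when the target is the CD34+CD45+ progenitor. That population is most evident around days 6–7, as the first round cells detach, and can be gone by day 9. Anyone sorting it should aim for day 7 and check the neighbouring days.

My colleague, however, wants erythroid cells. Round cells continue accumulating until about day 18 and become overwhelmingly erythroid, so the later harvest gives her more of the material she needs. The loss of the progenitors costs her nothing, and daily CD34/CD45 staining would not help answer her question.

She should stain the cytospins to confirm erythroid morphology, extract the RNA and check its integrity. She can then run RT-qPCR with primers validated for dog globins, including stable reference genes and controls without reverse transcriptase. Embryonic and fetal-type transcripts would be unsurprising, because these cultures appear to make mainly primitive blood cells. There is no reason to repeat the harvest.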